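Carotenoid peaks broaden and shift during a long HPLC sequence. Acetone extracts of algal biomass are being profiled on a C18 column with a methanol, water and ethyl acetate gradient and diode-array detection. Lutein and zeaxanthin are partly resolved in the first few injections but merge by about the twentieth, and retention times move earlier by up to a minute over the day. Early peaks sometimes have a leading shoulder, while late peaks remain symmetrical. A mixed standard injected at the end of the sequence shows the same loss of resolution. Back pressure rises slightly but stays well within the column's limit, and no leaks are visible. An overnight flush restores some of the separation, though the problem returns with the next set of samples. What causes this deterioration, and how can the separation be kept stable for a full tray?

The likeliest cause is algal lipids and chlorophylls accumulating on the column, given the affected standard and partial recovery after flushing. Wash with 20 to 30 column volumes of isopropanol and fit a guard cartridge. End every run with five column volumes of high ethyl acetate, then ten of starting eluent.

The early shoulders suggest a separate problem: acetone is too strong an injection solvent. Inject 5 to 10 µL, or dilute with starting eluent, checking for precipitation.

Hold the column at 20 to 25 °C, since daytime warming also shortens retention, and inject a standard every eight samples. If resolution still fades, clean up extracts by solid-phase extraction, or saponify, although that destroys fucoxanthin and alters astaxanthin. A C30 column gives this pair considerably more margin.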